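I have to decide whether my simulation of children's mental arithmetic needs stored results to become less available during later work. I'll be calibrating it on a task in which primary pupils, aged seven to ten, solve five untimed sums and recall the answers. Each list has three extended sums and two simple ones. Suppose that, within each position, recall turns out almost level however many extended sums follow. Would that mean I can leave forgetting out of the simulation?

Every list has exactly three extended sums, and that ties an answer's source to what follows it. At a given position, the more extended sums lie ahead, the likelier the current sum is to be simple. Children this age recall simple-sum answers better than extended-sum answers. A level line could therefore mean that easier answers are making up for longer waits. If I calibrated on it, I might omit a process that the children really have.

I need two estimates. For the cost of an answer's own sum, I'll start with extended versus simple sums in fifth place. Later work can't explain a gap there, though earlier work differs, and no gap would leave the other places open. For forgetting, I'll fit position, own length and later extended sums together. If a decline appears in that model and shrinks when I remove own length, that points to masking.

I'll let simulated recall depend on the producing sum's length, and decide about forgetting from the adjusted slope and its interval.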